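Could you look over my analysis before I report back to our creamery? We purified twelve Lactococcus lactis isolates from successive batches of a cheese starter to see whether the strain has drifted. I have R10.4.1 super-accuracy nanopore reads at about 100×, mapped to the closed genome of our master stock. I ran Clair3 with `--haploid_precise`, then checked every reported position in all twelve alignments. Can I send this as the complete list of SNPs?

Every position you checked came from Clair3. With that flag, it can mislabel real SNPs as heterozygous and silently discard them, so any lost from all carriers never reached your list. Admitting every heterozygous call adds more errors than it fixes.

Run BCFtools on the same alignments, pool both callers' filtered sites, and recount bases in all twelve isolates. Require a clear majority on both strands, or assign N. Keep uniquely mapped repeats with normal depth. Stay with mapping, but validate against Illumina and check borderline groupings using polished assemblies.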